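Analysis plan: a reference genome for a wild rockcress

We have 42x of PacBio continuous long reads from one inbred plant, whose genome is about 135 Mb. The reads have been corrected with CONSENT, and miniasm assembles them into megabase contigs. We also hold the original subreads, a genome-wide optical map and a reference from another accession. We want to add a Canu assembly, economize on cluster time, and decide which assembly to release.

Give Canu the raw subreads and let it run its own correction. Substituting the CONSENT reads can cut NGA50 roughly ten- to thirtyfold at this genome size and lose about a third of the assembly, even when miniasm handles those reads well. Evidence from real reads is thin and the cause is unconfirmed, so we will judge complete pipelines on our own data.

1. Run Canu from raw reads with `genomeSize=135m`.
2. Run miniasm on raw reads, then polish, because its contigs retain read errors. Compare this with the existing draft, since correcting first can fragment miniasm assemblies too.
3. Use the whole real dataset throughout. Small genomes can hide the damage, and simulations can favor Canu where real reads favor miniasm.
4. Record NGA50, misassemblies and base accuracy. Compare total length and length in contigs over 50 kb with 135 Mb. Both should be close to it.
5. If any Canu run on externally corrected reads comes out short and fragmented, restart from raw reads before tuning parameters.

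If the corrected-read miniasm draft remains competitive, we will guide it with the map.

1. Digest its contigs computationally and align them to the map, keeping low-scoring placements. Single reads have too few cut sites to place reliably.
2. Number map fragments in order, keeping chromosomes separate.
3. Label each read with the fragments spanned by its best contig alignment, leaving reads on unplaced contigs unlabeled.
4. Renumber within chromosomes to close gaps from unused labels.
5. Reassemble with Kermit, which removes overlaps between reads lacking shared or adjacent labels. Disable label propagation, which can lose sequence.

We expect a modest gain, perhaps a tenth in NGA50. That expectation rests on idealized maps, so we will confirm it against the unguided draft before releasing the best complete, accurate assembly.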